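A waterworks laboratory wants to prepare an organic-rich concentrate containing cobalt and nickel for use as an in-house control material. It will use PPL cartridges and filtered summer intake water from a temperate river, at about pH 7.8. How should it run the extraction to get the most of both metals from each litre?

Metal collected equals concentration times volume times the fraction recovered. With the water and volume fixed, only that fraction can rise, and it depends on loading pH. Compared with untreated river water, pH 2 gives about fourfold more cobalt and twofold more nickel, probably partly because protonated ligands stick better and carry metal along. Verify this for each element from replicates, using gain = (acid extract − acid blank) / (untreated extract − untreated blank). Then prepare the batch at pH 2 with trace-metal-grade HCl, labelling it as metal extractable by PPL at that pH.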